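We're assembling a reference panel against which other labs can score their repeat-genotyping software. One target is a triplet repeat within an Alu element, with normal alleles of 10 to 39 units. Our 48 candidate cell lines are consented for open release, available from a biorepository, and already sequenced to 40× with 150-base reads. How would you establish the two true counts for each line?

An answer key needs good evidence across its whole range, and your existing data thin out toward one end. As a tract approaches read length, ever fewer reads contain all of it. Different programs draw on that same small supply, so even their agreement is weak assurance.

At an Alu-embedded triplet repeat, both ExpansionHunter and HipSTR can differ from long-read amplicons in most people with longer normal alleles, probably owing to this shortage and the ambiguous flanks. A key built from those calls could record a heterozygote as a short homozygote, and then penalise software that gets it right.

Use the genomes to choose a spread of SNP haplotypes, and order DNA for every panel member. Amplify from unique flanking sequence, sequence to about 3,000 repeat-spanning nanopore reads per line, and run TRGT with identical boundaries. Use one basecalling model throughout. At a hexamer repeat with older chemistry, changing mode can move counts by over two units despite great depth, and the offset for your setup is unknown. Check a subset of short and long alleles by capillary fragment analysis before releasing anything as a benchmark.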